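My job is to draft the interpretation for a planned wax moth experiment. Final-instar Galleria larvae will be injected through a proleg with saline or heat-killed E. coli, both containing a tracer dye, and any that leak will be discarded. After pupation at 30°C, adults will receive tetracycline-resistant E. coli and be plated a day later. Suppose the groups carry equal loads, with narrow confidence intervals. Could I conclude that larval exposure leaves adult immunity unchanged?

Most readers would first suspect failed injections, but the dye and the exclusion of leaking larvae cover that.

I am more concerned that an inert substitute is representing an infection over a long stretch of development. The two may look alike to the host on the first day, yet differ greatly in how long they stay. Any effect that requires continuing contact can be lost through the substitution.

My larvae have the whole pupal period to eliminate dead cells. Equal loads might therefore mean only that this preparation wears off, and my broad conclusion could bury a real effect of infection.

In Anopheles gambiae, that conclusion would be wrong. Adults gain essentially nothing from a larval injection of heat-killed E. coli, but carry about 60–80% fewer challenge bacteria after live cells or undegradable beads. The stimulus probably has to survive metamorphosis. Moths may differ, and killed cells might work in them, but a negative result would speak only for that preparation and dose.

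I will propose live, tetracycline-sensitive E. coli as the principal treatment, at a dose piloted to allow normal emergence. Untreated, saline, killed-cell and microsphere groups will run beside it, with challenge counts made on tetracycline. I will also plate unchallenged moths without antibiotic. If protection comes with surviving bacteria, I will describe it as immune activation carried across stages.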